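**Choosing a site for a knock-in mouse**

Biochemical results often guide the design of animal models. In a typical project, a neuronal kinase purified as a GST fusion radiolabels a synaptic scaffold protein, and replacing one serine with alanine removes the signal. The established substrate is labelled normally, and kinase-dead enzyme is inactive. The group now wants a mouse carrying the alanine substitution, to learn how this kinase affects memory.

Before ordering the animal, establish that the kinase labels this serine without GST. A fusion preparation can acquire extra substrates while retaining normal activity on its usual one. Neither control reveals this, since the dead mutant loses both kinds of activity. Mapping the serine merely locates the phosphate. The effect is documented for only one kinase, but checking costs far less than a mouse line.

Cleave half of one batch, remove tag and protease, and mock-treat the remainder. Verify both on a stained gel, and include a small-tag version. Assay each on the scaffold and the established substrate, within the linear range and at equal molarities, times and exposures. Divide the background-corrected scaffold signal by that of the established substrate.

A steady ratio supports direct phosphorylation in vitro and justifies moving to tests in neurons. Loss of both signals suggests damaged enzyme. If only scaffold labelling disappears, postpone the mouse, because the evidence connecting that serine to this kinase depends on the tagged preparation.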